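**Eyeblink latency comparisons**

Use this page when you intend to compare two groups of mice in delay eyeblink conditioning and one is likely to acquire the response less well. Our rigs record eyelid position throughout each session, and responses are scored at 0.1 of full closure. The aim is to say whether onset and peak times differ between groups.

Every threshold crossing yields a latency. Experience, though only informal, suggests that some crossings are random movements, which could make poor learners seem mistimed.

1. Plot amplitude against latency to distinguish size from timing.
2. Fit latencies both with and without amplitude as a covariate, because adjustment might hide real deficits.
3. Run the same detector on unscreened, stimulus-free stretches. Dividing this rate by the cued rate estimates each group's false share.
4. Keep the unadjusted fit if both agree or false detections are rare. If poor learners' share is higher and adjustment shrinks the gap, present both, leading with the adjusted fit.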